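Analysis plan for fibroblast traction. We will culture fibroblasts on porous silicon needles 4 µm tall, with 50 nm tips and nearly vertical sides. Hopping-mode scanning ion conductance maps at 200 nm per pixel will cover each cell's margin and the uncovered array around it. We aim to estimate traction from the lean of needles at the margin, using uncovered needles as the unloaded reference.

The reference needles are bare, sharp and upright, so they vanish from vertical scans at this pixel size. Some cell-covered or bent-looking needles still show, leaving a biased sample. We will therefore tilt the pipette and hopping axis to about 33° above the chip, hop more than 7.3 µm, and apply slope correction followed by rotation. Because the resulting dimensions have yet to be validated, we will check apparent lean against electron microscopy before calculating forces. No needle will be scored as lost from a vertical map, and all reference needles will come from tilted scans of fresh patches.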